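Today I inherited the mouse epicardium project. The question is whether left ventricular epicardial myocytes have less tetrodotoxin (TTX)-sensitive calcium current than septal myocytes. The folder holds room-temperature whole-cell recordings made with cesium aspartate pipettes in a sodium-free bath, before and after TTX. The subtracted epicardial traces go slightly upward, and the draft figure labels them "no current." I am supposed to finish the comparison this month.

I need to explain that upward deflection first. Ca²⁺ should flow inward at these voltages, but pipette Cs⁺ can flow outward through Na⁺ channels. TTX stops both movements, so my difference trace is Ca²⁺ influx plus an opposing Cs⁺ efflux. A modest calcium current could be entirely buried, which means I cannot keep that label. Potassium would cause the same trouble. Above all, I need new recordings from both regions with an impermeant internal cation.

1. I will fill pipettes with 150 mM N-methyl-D-glucamine (NMDG), 4 mM Mg-ATP and 5 mM EGTA. Reaching pH 7.3 will take nearly equimolar HCl, and I can fix any overshoot with Tris base. I must check that no stock brings in Cs⁺, K⁺ or Na⁺.
2. My bath will be 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, taken to pH 7.4 with HCl. I will measure both osmolalities and set the pipette's slightly lower. Both regions get the same batches.
3. After dialysis, I will hold at −100 mV and test every 5 mV from −90 to −25 mV, stopping there to limit L-type current.
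4. I will repeat the series in at least 10 µM TTX, subtract it from control, and normalize to capacitance.
5. I will look at each cell separately, since averaging could cancel opposite currents. Anything outward, or reversing at a negative voltage, calls for longer dialysis and a drift check.
6. I will verify that holding at −50 mV removes the inward current, while 100 µM Ni²⁺ and 1 µM verapamil spare it.
7. Then I will compare the complete current–voltage curves.

Support for this unmasking is thin and comes from septum and apex, so my own recordings must settle the epicardial answer. Even if a regional difference remains, it will not by itself prove different channel composition.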